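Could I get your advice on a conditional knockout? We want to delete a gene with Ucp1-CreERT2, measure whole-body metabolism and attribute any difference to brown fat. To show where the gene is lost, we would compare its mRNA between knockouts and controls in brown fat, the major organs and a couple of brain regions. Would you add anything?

Yes, add the choroid plexus. Your panel can miss it, and mice with this driver and Ai9 can show recombination in a small subset of its cells. That doesn't yet establish deletion of a floxed gene. Survey an Ai9 cross broadly under your experimental conditions, with Cre-negative and uninduced controls, and name every extra site. Then test plexus DNA from treated Cre-positive and Cre-negative littermates for your recombined allele, using PCR sensitive below the labelled fraction. If deletion there could explain your phenotype, try another driver or local deletion before crediting brown fat alone.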